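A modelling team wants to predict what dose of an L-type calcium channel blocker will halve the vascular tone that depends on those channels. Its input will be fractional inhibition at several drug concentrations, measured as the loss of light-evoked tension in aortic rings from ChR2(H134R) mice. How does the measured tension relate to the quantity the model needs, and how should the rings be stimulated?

At a given intensity, let C be control plateau tension and N the tension remaining in 1 µM nifedipine, a dose that should nearly abolish KCl contraction. The blockable tension is C − N.

Assume, as a simplification, that the drug removes a fraction f of this and leaves N unchanged. Then:

T(drug) = N + (1 − f)(C − N)

Measured inhibition = 1 − T(drug)/C = f × (1 − N/C)

The model needs f, which the measurement equals only when N is near zero.

At several mW/mm², N approaches C, probably because ChR2 itself admits calcium. Measured inhibition then stays small whatever f is, and the model would call for far too much drug. Dividing by 1 − N/C would magnify noise and lean heavily on our assumption.

Below about 0.1 mW/mm², nifedipine abolishes contraction in this preparation, so no correction is needed. On a new rig or mouse line, verify that 1 − N/C reaches 0.95.

Collect the model's inputs from fresh rings at 0.05 mW/mm², with a nifedipine control, accepting about a third of maximal force.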